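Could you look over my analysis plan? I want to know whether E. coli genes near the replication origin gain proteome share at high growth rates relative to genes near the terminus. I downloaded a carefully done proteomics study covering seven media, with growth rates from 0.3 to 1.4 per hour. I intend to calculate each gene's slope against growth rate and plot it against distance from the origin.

All seven media come from one study, so your slopes inherit its quirks. Many could change sign elsewhere, hiding or even reversing the positional trend.

Collect every wild-type, steady-state dataset spanning at least twofold in growth rate. Within each, regress ln(copy fraction) on growth rate, keeping slope k and standard error SE. Plot each gene's Σ(k/SE²)/Σ(1/SE²) against position.

Then repeat with about 100 random subsets of conditions at each of several sizes. If the correlation is still strengthening as you reach the full set, you are probably underestimating it.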